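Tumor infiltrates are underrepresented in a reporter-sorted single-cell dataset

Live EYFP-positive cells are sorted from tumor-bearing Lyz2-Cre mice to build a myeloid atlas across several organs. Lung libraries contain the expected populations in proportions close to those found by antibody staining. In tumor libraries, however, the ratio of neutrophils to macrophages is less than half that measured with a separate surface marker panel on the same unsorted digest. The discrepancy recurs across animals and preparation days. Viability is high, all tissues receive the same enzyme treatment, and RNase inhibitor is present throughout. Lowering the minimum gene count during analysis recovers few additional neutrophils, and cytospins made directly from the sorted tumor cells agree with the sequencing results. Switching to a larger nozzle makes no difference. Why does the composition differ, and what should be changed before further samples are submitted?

The likeliest cause is that the EYFP gate excludes unlabeled tumor neutrophils. Even homozygous Lyz2-Cre can label them much less completely than tumor macrophages or lung neutrophils. This varies between models, so check yours. The cytospins place the loss at or before collection, clearing library preparation and analysis.

1. Stain one tumor digest for CD45, CD11b, Ly6G and F4/80, alongside lung, blood and a Cre-negative tumor. Gate by surface markers first, then measure each population's EYFP-positive fraction.
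2. If neutrophils are EYFP-dim or negative, sort all organs on live CD45-positive cells expressing CD11b or CD11c, simply recording EYFP.
3. If they are bright, check whether scatter or singlet gates exclude them. Widen those gates, and reduce clumping with DNase.

Before submitting, confirm that a pilot sort matches the unsorted ratio. Failing that, sort neutrophils separately by surface markers into serum-coated tubes and pool at the measured proportion. Use flow for abundance in existing samples, and treat their labeled tumor neutrophils as possibly unrepresentative.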